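A biochemist whose truncated protein captures little of its partner naturally assumes that the missing region does the binding. But during hours in cell extract, the truncation may be selectively destroyed, possibly by the proteasome, which routine inhibitors block poorly. More generally, two samples that start alike can diverge during a wait, and the endpoint conceals when they did so.

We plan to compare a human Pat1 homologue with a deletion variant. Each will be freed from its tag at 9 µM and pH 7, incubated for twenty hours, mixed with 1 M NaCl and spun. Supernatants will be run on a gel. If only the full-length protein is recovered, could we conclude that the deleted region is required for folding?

The twenty hours correspond to the incubation in extract, and the missing band to the missing binding. A folded variant might condense and then harden faster than its parent, and be wrongly written off. Here the protein would be in the pellet, probably rearranged but intact, so protease inhibitors would not save it.

Whether the human protein behaves this way needs testing. Yeast Pat1 gives grounds for suspicion: its condensates form below 1 µM and survive salt and glycerol, yet yield to arginine, with a smaller dose sufficing at one hour than at one day.

Screen both constructs with 0 to 750 mM pH-adjusted arginine, alongside salt, within an hour of condensation and at twenty hours. Compare supernatants with unspun samples. If early arginine recovers the variant, prepare both proteins that way, and only then judge folding by oligomer mass and binding activity.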